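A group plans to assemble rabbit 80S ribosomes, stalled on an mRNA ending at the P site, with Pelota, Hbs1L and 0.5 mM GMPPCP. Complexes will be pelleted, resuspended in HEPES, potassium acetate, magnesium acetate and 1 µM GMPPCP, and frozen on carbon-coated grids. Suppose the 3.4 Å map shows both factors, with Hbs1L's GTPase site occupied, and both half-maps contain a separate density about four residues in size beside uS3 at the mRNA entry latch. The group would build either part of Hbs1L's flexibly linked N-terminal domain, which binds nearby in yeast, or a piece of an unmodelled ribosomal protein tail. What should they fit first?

Four residues' worth of density amounts to roughly thirty non-hydrogen atoms. Its presence in both half-maps argues against noise, but does not establish that it is protein.

How well does the yeast position transfer? It makes Hbs1L's N-terminal domain plausible, but a flexibly linked domain need not dock identically on a rabbit ribosome, and a docked fold should usually show more than four residues. A ribosomal tail could become ordered over so short a stretch, provided its last modelled residue is within reach. Neither candidate has connecting density to support it, and a short peptide can be made to fit many shapes.

What else is in the sample? The mRNA would be an obvious occupant of this region, except that it ends at the P site and cannot reach the entry latch. That leaves GMPPCP, which is easily thought of as belonging entirely to Hbs1L. Yet at 0.5 mM, nearly all of it is free during assembly. It has 32 non-hydrogen atoms, and a basic surface that normally handles mRNA could accommodate both its guanine and its phosphates. An occupied GTPase site does nothing to exclude a second copy elsewhere.

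Would that copy survive resuspension at 1 µM? A weak, rapidly exchanging site would largely empty, which is the strongest objection. However, 1 µM describes the added buffer. Just 2% carryover with the pellet would contribute another 10 µM, and the site's affinity is unknown. Nucleotide therefore remains credible, though unproven. It also offers the most discriminating fit, because at a local resolution near 3.4 Å, a flat base with a strong phosphate extension should look different from a backbone with side chains.

They should fit GMPPCP first, comparing it with a short polyalanine trace in both half-maps. If it explains the shape better, with sensible base stacking and basic residues around the phosphates, they should model it as a probable nucleotide acquired during preparation. If peptide fits better, they should build unassigned residues without naming a parent protein, and if neither wins, leave the density unmodelled.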